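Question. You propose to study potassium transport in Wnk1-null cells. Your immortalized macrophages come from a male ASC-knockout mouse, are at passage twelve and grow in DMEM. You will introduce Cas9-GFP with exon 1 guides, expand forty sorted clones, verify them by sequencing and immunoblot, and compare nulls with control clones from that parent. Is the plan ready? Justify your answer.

Model answer. The plan requires altered cells to divide many times before use, which can favour any that lack the alteration. Hamster cultures supposedly unable to make heparan sulfate, for example, can be taken over by producers of unexplained origin.

Such replacement requires the intended cells to be at a disadvantage. For Wnk1 nulls in immortalized macrophages, the disadvantage is probably pyroptosis, triggered when ion loss activates NLRP3, and competent lines tend to yield only wild types and heterozygotes. But NLRP3 needs the adaptor ASC to activate caspase-1, and these cells have none. Lines lacking any of the three give roughly one null in five clones.

The plan is ready. Potassium transport can be measured without the inflammasome, the controls share the right background, and forty clones should supply about eight nulls. Edit, clone and verify as written.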